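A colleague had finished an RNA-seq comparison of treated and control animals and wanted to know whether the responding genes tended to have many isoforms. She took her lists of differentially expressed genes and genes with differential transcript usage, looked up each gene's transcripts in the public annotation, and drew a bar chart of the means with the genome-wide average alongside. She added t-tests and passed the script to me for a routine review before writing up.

The script assumes that every count is exact, and that needs checking first. Automated annotations may limit the transcripts kept per gene. In Ensembl release 112, Atlantic salmon counts go no higher than ten, which looks technical, though the cause is unconfirmed. Under such a limit, a mean falls short by p × e, where p is the fraction of genes at the limit and e is their average number of missing isoforms. Only p is visible. Isoform-rich lists lose most, so her bars could look too much alike.

I recommended these revisions.

1. Return to the full annotation, before any filtering, and make a frequency table of distinct transcripts per gene.

2. See how it ends. A sudden stop at a small or round number suggests a cap, particularly if genes accumulate there. Long reads or a second annotation, where available, can show whether those genes have more. If the table trails off into scattered large values, no exclusion is needed.

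3. If there is a ceiling, draw a histogram ending at it and mark the last bin "or more".

4. State what fraction of each list falls in that bin.

5. Recalculate the means with those genes removed from both lists and the background, while retaining them in the expression analyses. Say that the means apply only below the ceiling. This discards ambiguous values, but it pushes the means lower and is not a proven remedy for bias.

6. Replace the genome-wide average with genes that passed the same filters as each list. Differential usage needs at least two isoforms, so that list starts with a built-in advantage.

7. Replace the t-tests with permutation Wilcoxon tests, shuffling labels within expression strata. Test with ceiling genes absent, then with them sharing the top rank. If the verdict changes, say that it rests on uncertain counts.

Her caption should also say "annotated transcripts", since the animals' true isoform numbers remain unknown.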